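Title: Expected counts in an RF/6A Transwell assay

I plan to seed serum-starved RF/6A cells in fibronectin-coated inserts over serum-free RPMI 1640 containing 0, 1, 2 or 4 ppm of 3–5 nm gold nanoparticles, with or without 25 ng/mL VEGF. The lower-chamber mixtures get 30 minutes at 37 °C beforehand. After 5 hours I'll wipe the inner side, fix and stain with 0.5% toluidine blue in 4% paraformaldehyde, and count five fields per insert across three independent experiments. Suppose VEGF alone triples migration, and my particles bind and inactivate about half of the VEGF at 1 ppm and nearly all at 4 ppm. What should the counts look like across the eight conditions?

Taking the untreated control as 1, all four conditions without VEGF should be near 1. With VEGF, expect roughly 3 without gold, 2 at 1 ppm, 1.5 at 2 ppm and 1 at 4 ppm.

The particles remove the stimulus, so migration falls towards baseline. The middle values are approximate because the VEGF response can saturate.

Could toxicity mimic this? Five hours with a few ppm of gold, added to the opposite chamber, is a mild exposure and unlikely to disable many cells. Toxicity would also lower the counts without VEGF, which you already measure at every dose. A flat baseline beside a falling VEGF series supports inhibition of VEGF-driven migration.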